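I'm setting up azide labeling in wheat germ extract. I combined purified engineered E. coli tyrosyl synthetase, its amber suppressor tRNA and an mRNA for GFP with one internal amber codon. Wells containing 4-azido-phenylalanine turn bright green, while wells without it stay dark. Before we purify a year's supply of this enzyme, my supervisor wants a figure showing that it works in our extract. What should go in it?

Most people would plot fluorescence with and without the analogue, but a dead enzyme could pass that test. In tobacco BY-2 lysate, this analogue drives suppression without added synthetase, apparently because host enzymes load it onto the suppressor tRNA. Wheat germ may differ, so check directly.

Run replicate complete reactions beside reactions missing only the synthetase. Subtract a template-free blank throughout, then calculate (complete − synthetase-free)/reference, using amber-free GFP as the reference. Claim activity only if that gain is reproducibly positive. Matching signals mean your enzyme is either inactive or masked.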